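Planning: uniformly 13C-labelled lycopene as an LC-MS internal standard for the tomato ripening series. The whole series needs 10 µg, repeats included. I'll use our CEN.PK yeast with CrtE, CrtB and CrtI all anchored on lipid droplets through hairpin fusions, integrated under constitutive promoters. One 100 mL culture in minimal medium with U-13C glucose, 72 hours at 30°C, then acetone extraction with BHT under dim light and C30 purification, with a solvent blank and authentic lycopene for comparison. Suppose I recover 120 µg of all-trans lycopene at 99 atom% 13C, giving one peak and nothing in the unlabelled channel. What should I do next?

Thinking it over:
That would be twelve times what the whole series needs. I could wonder whether crowding all three enzymes onto lipid droplets limits the flux, or whether a different arrangement would yield more, but extra lycopene would buy me nothing. Even losing half during handling leaves a sixfold margin, so there is no reason to touch the strain or grow another culture.

Is 99 atom% enough across forty carbons? The fully labelled fraction is 0.99 to the fortieth power, about 67%, with about 27% one mass unit lighter. That spread is constant within the batch and sits nearly forty units from tomato lycopene, whose natural isotope envelope cannot reach it. Provided samples and calibrants get the same spike, it cancels in the response ratio. The empty unlabelled channel already shows that I won't be adding apparent analyte.

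Could the peak be the wrong thing, or behave differently from the analyte? CrtI can leave less desaturated intermediates, but those differ in mass and retention, and the C30 comparison with authentic lycopene addresses both identity and geometry. Carbon labelling also causes essentially no retention shift, unlike deuteration, so the standard should experience the same ion suppression as all-trans lycopene from the fruit.

That leaves keeping it intact. Purified lycopene oxidizes and isomerizes readily, and repeatedly opening one stock throughout a ripening series would risk spoiling good material. This is an ordinary storage matter, and my surplus makes it easy to handle. I'll divide the batch into single-session amber vials with BHT, dry them under nitrogen and keep them sealed at minus 80°C, dissolving each fully on the day of use.

I'm confident this batch is fit for the job, so production stops here. Once it is aliquoted, I'll run the calibration against authentic lycopene and start the tomato series, adding a fixed amount of labelled standard to each sample before extraction.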